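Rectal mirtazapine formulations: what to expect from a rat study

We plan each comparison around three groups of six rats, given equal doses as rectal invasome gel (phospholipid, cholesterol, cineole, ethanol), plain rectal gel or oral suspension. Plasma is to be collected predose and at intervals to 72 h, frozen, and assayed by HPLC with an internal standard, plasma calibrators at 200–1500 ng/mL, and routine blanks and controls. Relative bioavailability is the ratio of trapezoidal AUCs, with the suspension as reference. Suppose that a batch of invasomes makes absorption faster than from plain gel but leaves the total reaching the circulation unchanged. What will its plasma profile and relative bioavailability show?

The AUC comparison was developed for conventional formulations that deliver ordinary dissolved drug to the blood. It relies on the drug being cleared the same way whichever formulation supplied it, so it is worth asking whether invasomes meet that condition. If intact vesicles circulated, the assay would count entrapped mirtazapine, and altered clearance could change AUC without any change in the amount absorbed. That would require a substantial share of the dose to cross the rectal mucosa still encapsulated. Soft phospholipid vesicles with ethanol and cineole mainly release drug and enhance permeation locally, so what reaches plasma should be the same small molecule from either gel.

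The method also needs the measurements to capture most of each curve. Your calibrators span only 7.5-fold, and late samples will probably fall below 200 ng/mL. Both gels will lose some tail area, but only the difference in those losses biases their comparison. In a rough one-compartment estimate, with peaks several times that limit and similar terminal slopes, the difference is a few percent to about ten percent. It would become serious if the plain gel hovered near the limit, which would be obvious in your data. Sample closely enough to catch the early peak, dilute anything above 1500 ng/mL, and check the extrapolated area.

Expect that batch to give a steeper rise and an earlier, higher peak than plain gel, followed by lower late concentrations, so that the curves cross. Its AUC, and therefore its bioavailability relative to the suspension, should be about the same as the plain gel's. Both may exceed 100% because rectal delivery partly avoids first-pass metabolism, but the faster absorption will show in Tmax and Cmax, with no real gain in relative bioavailability over plain gel.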